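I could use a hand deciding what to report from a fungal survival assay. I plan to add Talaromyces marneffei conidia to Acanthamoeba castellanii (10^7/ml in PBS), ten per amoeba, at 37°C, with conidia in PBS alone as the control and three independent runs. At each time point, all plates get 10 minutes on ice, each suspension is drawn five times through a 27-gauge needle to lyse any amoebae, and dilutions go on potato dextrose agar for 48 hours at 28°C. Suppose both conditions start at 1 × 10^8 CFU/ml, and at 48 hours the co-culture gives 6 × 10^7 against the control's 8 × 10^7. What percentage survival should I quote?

The choice of denominator matters first. The co-culture retains 60% of its starting count, but conidia in PBS alone retain only 80%, so some loss occurs without amoebae. Comparing the two at 48 hours gives 6 divided by 8, or 75%.

The needle could in principle kill fungal cells as well as amoebae. Its bore is about 200 µm, against roughly 2–3 µm for a conidium and 20–30 µm for an amoeba. A brisk stroke gives wall stresses of very roughly a few hundred pascals, which can tear a large, soft trophozoite but is far below the megapascal pressures that fungal walls withstand. Both conditions also receive the same passages, so a shared fractional loss cancels. To explain your difference, shearing would have to kill an extra quarter of the co-cultured fungi, which is unlikely for conidia or short yeast cells.

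The opposite concern is too little disruption, since several live conidia in one intact amoeba or clump give one colony. Your deficit of 2 × 10^7 per ml amounts to two conidia per amoeba, so this could contribute if many loaded amoebae survived. Five forceful passages should release most of the contents of trophozoites, and although starvation encourages tougher cysts, encysting amoebae tend to expel particles. A look at the 48-hour lysate under the microscope will confirm that it is dispersed.

I would quote 75% survival relative to the time-matched, amoeba-free control at 48 hours, calculated within each run and then averaged. Describe it as net CFU recovery, which includes any fungal growth as well as killing. You can also give the 60% and 80% recoveries from the inoculum, but the reduction associated with amoebae is 25%.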